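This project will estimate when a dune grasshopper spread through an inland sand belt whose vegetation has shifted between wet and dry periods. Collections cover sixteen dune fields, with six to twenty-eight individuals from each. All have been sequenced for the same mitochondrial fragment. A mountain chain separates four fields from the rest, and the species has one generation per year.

Inspect local and pooled mismatch distributions before accepting any expansion age, and simulate successive expansions if two nonzero peaks recur. Passing the goodness-of-fit test is insufficient. The standard spatial model accommodates a peak at zero and just one other, so it may date the later spread in one field and the earlier spread in the next.

Begin in Arlequin with fields that are polymorphic and have at least ten sequences. Draw each expected curve over its histogram, marking the peak captured by τ and any left unexplained. Then pool each side of the mountains separately, including differentiated fields. This exposes peaks that some fields have lost by chance, but it can also introduce peaks through structure, so confirm them in individual fields.

Where the model fits one consistent nonzero peak, report τ with bootstrap limits. Where two peaks repeat, or τ falls into two clusters, keep the values separate and model both histories in a spatial coalescent simulator such as SPLATCHE, which may need altering.

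For the double history, let one grid fill and transfer about 50 founders to a vacant grid. Start from 50 × 50 demes, a carrying capacity of 50, a migration rate of 0.1 and a growth rate of 0.2, revising these for grasshopper biology. Derive event times from the peaks and sample as in the real collection. Run 1,000 replicates per history. Plot the data against their mean and 95% envelope, and examine whether separate runs show the observed field-to-field variety. Nonsignificant Tajima's D and Fu's Fs do not exclude a double expansion.

Convert every supported mode using years = mode × g/(2μL). Here g is one year, L is fragment length and μ is the per-site rate per generation. Give the spread across fields and credible rates, noting that halving the rate doubles the age.

Label any pair of dates provisional, as support for this procedure is narrow. Ancient subdivision or renewed contact could leave the same peaks, so map haplotype groups for contact zones and test the interpretation with nuclear loci.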